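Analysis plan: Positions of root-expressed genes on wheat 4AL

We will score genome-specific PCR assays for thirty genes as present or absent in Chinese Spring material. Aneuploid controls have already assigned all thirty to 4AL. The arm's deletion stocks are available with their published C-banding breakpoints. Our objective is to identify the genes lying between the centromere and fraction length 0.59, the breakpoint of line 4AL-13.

A gene will count as proximal only when present in 4AL-13 and every less deleted line tested. We will include at least two independent such lines, one broken just beyond 0.59. Although nominally terminal, 4AL-13 retains a subtelomeric fragment, so alone it would make some distal genes appear proximal. Genes present there but absent from longer arms will be retested and placed from the remaining lines. We will derive line contents from the marker patterns and choose the breakpoint order that minimizes nesting violations, even where published fraction lengths disagree.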